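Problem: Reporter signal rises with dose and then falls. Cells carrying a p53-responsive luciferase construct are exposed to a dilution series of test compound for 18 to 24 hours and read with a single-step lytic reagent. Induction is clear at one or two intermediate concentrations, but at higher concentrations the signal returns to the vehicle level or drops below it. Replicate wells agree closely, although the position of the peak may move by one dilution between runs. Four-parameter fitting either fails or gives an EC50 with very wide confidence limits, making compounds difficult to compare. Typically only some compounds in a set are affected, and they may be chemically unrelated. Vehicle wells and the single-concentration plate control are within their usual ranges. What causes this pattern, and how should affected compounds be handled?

The usual cause is cytotoxicity. At higher concentrations, cells die or stop making protein before the read, and a single-step lytic assay cannot distinguish fewer cells from less induction. Small differences in cell density shift the toxic threshold, which explains the moving peak. Inspect the wells before lysis and measure viability, either with a compatible fluorescent live-cell assay in the same wells or by ATP on a parallel plate. If viability falls with the signal, retest in 1.5- to 2-fold steps up to the peak, and consider an 8 to 12 hour exposure.

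If the cells remain healthy, the next candidate is inhibition of transcription or translation. Actinomycin D and many intercalators stabilize p53 but block expression of its targets at higher doses. A constitutive luciferase control will also fall, and a western will typically show high p53 with little p21 when transcription is blocked. Use the lower concentrations for these compounds.

Less often, the compound inhibits luciferase or absorbs its light. Add the top concentration to wells already induced with the plate control, just before reading. An immediate drop indicates interference, which calls for a different reporter or qPCR for CDKN1A and MDM2.

Score reproducible induction at tolerated concentrations as positive, but do not fit the whole curve with a four-parameter model, which assumes a monotonic response. Exclude concentrations beyond the peak or below a preset viability limit, commonly 70 to 80%, while still showing them on the plot. Avoid dividing by very low viability values, as this inflates induction.

Compare all compounds by the interpolated concentration giving a fixed response, such as 1.5- or 2-fold over vehicle, provided that is clearly above noise. Report maximum induction, its concentration and the viability there alongside it. An EC50 from the rising limb is only an apparent value because the true plateau may never be reached, and a bell-shaped fit is worthwhile only with several points on each side.

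Intercalators that destabilize nucleosomes can raise an integrated reporter, and sometimes p53 target transcripts, without p53. This may not hold in every system, so check any DNA-binding hits in matched p53-deficient cells before calling them p53 activators. Include etoposide, which should lose its effect there.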